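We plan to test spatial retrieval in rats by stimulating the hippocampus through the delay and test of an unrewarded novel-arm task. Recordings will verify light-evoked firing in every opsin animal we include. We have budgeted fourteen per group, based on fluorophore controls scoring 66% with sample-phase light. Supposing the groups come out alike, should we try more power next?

Failed stimulation is the usual suspect, but your recordings will exclude it.

I would look at what the comparison animals undergo while being scored. When a control procedure already causes the deficit, the treatment has nothing left to take away. Geneticists meet this in a mouse line built for later deletion of Atf4: the preparatory DNA insertion already disables the gene, so deleting it seems harmless. Your flashes could likewise erase preference before the opsin contributes, and you would wrongly dismiss the circuit. Brighter light might make matters worse.

In opsin-free mice, delay-plus-test light can reduce preference to chance although sample-phase light spares it, probably because flashes distract them. For rats this is only a suspicion, but don't count on 66%. Test your controls against 50%, then compare tethered, opsin-free rats given no light, sample-phase light or your intended schedule, ideally before the main experiment. If only your schedule abolishes preference, consider rewarded T-maze alternation, accepting that it measures a somewhat different process.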